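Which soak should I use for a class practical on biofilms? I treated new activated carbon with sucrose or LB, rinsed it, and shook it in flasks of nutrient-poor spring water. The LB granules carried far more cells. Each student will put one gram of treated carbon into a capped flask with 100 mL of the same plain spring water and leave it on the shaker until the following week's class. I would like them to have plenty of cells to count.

The natural choice is the winner of your flask test, and that is correct here. Such tests mislead when the carbon later sits in continuously renewed water, where concentration × flow × time can add up to enough nitrogen and phosphorus for adsorbed sucrose to overtake LB. Your students, however, will use a single 100 mL portion with nothing added. Their mineral supply is as restricted as yours was, so the nitrogen and phosphorus in LB remain valuable. Soak the granules in LB, rinse them as before, and run the practical as planned.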